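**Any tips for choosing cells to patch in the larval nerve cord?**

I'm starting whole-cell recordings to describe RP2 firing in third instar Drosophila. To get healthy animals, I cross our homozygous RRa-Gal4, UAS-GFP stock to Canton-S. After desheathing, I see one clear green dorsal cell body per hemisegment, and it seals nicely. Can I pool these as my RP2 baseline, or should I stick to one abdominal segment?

Check the cell's identity before pooling anything, because it is probably aCC. Your Canton-S cross leaves each larva with one driver-GFP chromosome. In third instars, that usually reveals aCC alone, and RP2 becomes visible when there are two copies. Patching the only green cell could give you a tidy dataset from the wrong neuron.

Take larvae straight from the homozygous stock, find the labeled pair in each hemisegment, and aim for the posterior cell. Put dye in the pipette to confirm its anatomy. If you later add a UAS construct, supply the driver from both parents and keep controls at two copies too.

The copy number effect is only qualitatively documented, and reports from other labs are mixed, so test your own flies. Fillet some stock and outcrossed larvae reared together, and stain for GFP and HRP. Green terminals confined to muscle 1 indicate aCC, while additional ones on muscles 2, 9 and 10 indicate RP2. Meanwhile, file your existing recordings as presumed aCC unless a fill shows otherwise.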